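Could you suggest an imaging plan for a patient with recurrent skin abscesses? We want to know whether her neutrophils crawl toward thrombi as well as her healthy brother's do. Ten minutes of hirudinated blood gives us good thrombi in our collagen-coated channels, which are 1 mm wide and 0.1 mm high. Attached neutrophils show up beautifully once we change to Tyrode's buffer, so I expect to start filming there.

Skip the change to Tyrode's and film in flowing whole blood. Healthy neutrophils crawl upstream while thrombi keep growing. Washing out the blood or stopping the pump slows them and removes that preference, so both siblings could look defective.

Add 1 µM DiOC6 and 2 µg/mL Hoechst directly to the blood. Perfuse at 100 s⁻¹, which is 10 µL/min in your channel, loading 0.3 mL plus dead volume. Grow thrombi for ten minutes, then record for twenty without touching the pump. Confirm that the brother's cells head upstream before interpreting hers.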